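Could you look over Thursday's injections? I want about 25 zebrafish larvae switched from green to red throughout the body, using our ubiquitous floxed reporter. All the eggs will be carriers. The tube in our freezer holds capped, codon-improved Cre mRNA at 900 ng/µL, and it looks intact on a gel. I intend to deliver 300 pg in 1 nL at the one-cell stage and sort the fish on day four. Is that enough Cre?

Yes, keep your 300 pg. Picogram doses fall short when Cre is injected as TAT-Cre protein, which needs about 1 ng, probably because nothing replenishes it. Your tube contains mRNA, which the embryo translates repeatedly, so there is no reason to raise the dose. Dilute it threefold in RNase-free water to 300 ng/µL and inject 1 nL. Expect roughly half the carriers to end up both healthy and fully switched, so inject about 70. On day four, keep those that are evenly red with no green remaining.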